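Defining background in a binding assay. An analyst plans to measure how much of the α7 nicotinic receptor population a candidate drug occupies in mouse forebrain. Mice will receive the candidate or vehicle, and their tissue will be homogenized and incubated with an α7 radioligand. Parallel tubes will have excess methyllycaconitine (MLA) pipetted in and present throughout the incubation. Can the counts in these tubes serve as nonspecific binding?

Use the MLA tubes as planned. Concern arises when MLA is injected, since 10 mg/kg appears to occupy only about a sixth of mouse brain α7 receptors, and behavioral results differ enough between labs to call for a check against a known agonist. Here it goes directly into the homogenate, remains in excess, and blocks α7 well. Its occupancy after injection is irrelevant. Subtract the counts in these tubes from total counts to obtain specific binding, then calculate percent occupancy as 100 × (1 − treated specific binding / vehicle specific binding).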